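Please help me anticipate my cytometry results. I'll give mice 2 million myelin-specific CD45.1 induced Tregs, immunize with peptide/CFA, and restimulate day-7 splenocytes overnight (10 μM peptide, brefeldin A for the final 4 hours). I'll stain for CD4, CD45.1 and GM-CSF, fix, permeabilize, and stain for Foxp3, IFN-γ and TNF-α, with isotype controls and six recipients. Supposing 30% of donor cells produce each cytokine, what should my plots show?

Within the CD4+ CD45.1+ gate, expect roughly 30% IFN-γ-positive and 30% TNF-α-positive cells, but GM-CSF close to the isotype background, even though 30% of the cells make it.

The reason is the staining order. Brefeldin A traps newly made cytokine inside the cell, and your GM-CSF antibody goes on with the surface markers, while the membrane is still intact. It cannot reach that pool and is washed away before permeabilization. GM-CSF secreted earlier in the night will mostly be in the medium, with too little retained on the producing cells to identify them. The IFN-γ and TNF-α antibodies go on after permeabilization, so they will detect cells producing those cytokines during the final four hours.

Plots of GM-CSF against either of the other cytokines will therefore have nearly empty GM-CSF-positive quadrants. All six recipients will agree, and the isotype control will not flag the error, so it could easily be mistaken for selective silencing of GM-CSF in your Tregs. Foxp3 should stain normally with a suitable nuclear permeabilization buffer, although its overlap with the cytokines cannot be predicted from the 30% figures.

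Move anti-GM-CSF into the intracellular cocktail with Foxp3, IFN-γ and TNF-α, and use the peptide-responsive host CD4 cells as an internal positive control. With that change, all three cytokines should read near 30% of donor cells.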